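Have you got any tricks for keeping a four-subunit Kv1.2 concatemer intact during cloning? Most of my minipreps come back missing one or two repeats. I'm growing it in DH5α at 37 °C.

Switch to NEB Stable or Stbl3 and grow everything at 30 °C. Losing whole subunits suggests recombination between the repeats, which happens even in recA-deficient DH5α, and the shorter plasmids then take over.

1. Start from a verified full-length prep or a fresh ligation. If your best prep is mixed, cut once in the backbone, gel purify the full-length band and religate.
2. Recover transformants for 90 minutes at 30 °C and give the plates 24 to 36 hours. For an ampicillin vector, use 100 µg/mL carbenicillin, which holds selection longer.
3. Pick about a dozen small colonies, since the large ones more often carry deletions.
4. Grow in LB and harvest before saturation, using more volume to make up the yield. Stbl3 is endA positive, so include your kit's optional nuclease wash.
5. Screen with a digest that releases the whole insert. Expect about 6 kb, with deletions in steps of roughly 1.5 kb, and reject preps with faint bands at those shorter sizes. Skip PCR across the repeats, which creates its own ladder.
6. Confirm by whole-plasmid long-read sequencing, since internal Sanger primers bind every repeat. Check the read length distribution as well, because the consensus can hide a minority of deletions.

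Make a glycerol stock from the first good culture, but treat verified DNA as your master copy. Scale up from a fresh colony without serial passaging, and repeat the digest on every prep. This matters for your recordings, because shortened concatemers can still assemble into functional channels with the wrong stoichiometry. If you only need a cRNA template, a few verified minipreps are plenty.

If deletions continue, drop to room temperature and move to a low-copy backbone with a p15A or pBR322 origin. The last resort is to synthesize the repeats with different synonymous codons, varying the linker DNA too. Put unique restriction sites between them, and you can then swap or sequence each subunit separately.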